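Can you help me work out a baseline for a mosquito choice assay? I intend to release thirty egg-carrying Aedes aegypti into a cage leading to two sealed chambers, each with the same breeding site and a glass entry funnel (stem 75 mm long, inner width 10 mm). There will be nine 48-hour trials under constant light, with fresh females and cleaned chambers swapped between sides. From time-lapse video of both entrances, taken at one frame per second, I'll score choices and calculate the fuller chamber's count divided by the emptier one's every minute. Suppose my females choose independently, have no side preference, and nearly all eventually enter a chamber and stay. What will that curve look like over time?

The curve should be high and erratic early, then drift down and level off at about 1.4 on average. It will be undefined until both chambers contain a female, and individual trials will move in steps before freezing at their final values.

The plateau exceeds 1 because you always put the larger count on top, so chance imbalances never cancel. Each entry is effectively a coin toss, and the relative imbalance shrinks as entries accumulate. The mean ratio is roughly 1.9 after ten entries and 1.4 after thirty. A typical final split is 17 to 13, an exact tie occurs in only about 14% of trials, and 20 to 10 or more extreme occurs in about 10%.

How quickly the curve settles depends on how quickly females enter. To build your baseline, keep each trial's observed entry times, assign every entry randomly to a side, and repeat thousands of times. Handle zero denominators identically in real and simulated data, then compare your nine-trial average with the simulated 95% band.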